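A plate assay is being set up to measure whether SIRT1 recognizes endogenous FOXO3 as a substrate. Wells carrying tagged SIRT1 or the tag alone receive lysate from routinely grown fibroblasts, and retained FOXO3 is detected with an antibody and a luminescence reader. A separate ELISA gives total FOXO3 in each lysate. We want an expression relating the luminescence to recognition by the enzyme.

Reading dim wells as "no recognition" could discard a real substrate. Let T be total FOXO3, f its acylated fraction, and a and b the capture efficiencies of acylated and deacylated molecules. Background-subtracted signal is proportional to T[fa + (1 − f)b]. Enzymes often prefer substrate to product, so b may be small. Cellular sirtuins lower f, leaving little signal despite ample T. Inhibition at lysis merely freezes f.

To raise f, give living cells 10 mM nicotinamide for 24 hours, alongside vehicle controls. Support for this starting condition is limited, so compare signal divided by T and check acylation by immunoprecipitation.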